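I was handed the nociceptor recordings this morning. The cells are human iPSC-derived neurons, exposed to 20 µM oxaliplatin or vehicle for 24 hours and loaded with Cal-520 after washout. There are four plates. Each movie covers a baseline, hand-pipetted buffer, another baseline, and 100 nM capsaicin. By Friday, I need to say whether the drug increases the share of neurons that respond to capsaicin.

Normally I would draw the line at the buffer mean plus three SDs, but that assumes buffer produces only noise. After oxaliplatin, pipetting alone can activate these neurons. If a tenth respond fully, my line lands at about the height of a full response, and I discard real capsaicin responders. Applying that line to both groups would just spread the error.

So I need an upper limit first. I'll calculate each ΔF from the smoothed peak and its preceding baseline, pool vehicle buffer values across the plates, and fix C above their noise and beneath obvious capsaicin peaks. Each well then gets `min(its buffer mean + 3 SD, C)` as its capsaicin cutoff. Buffer responses exceeding C go in their own column, since mechanical sensitivity is a finding too.

Some capsaicin calls could still be mechanical. I'll rerun the comparison on buffer-negative cells, although that selects the population, and request an antagonist control. The formula isn't proven optimal, so I'll also plot buffer amplitudes and uncapped cutoffs by treatment, and see whether shifting C changes my answer.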